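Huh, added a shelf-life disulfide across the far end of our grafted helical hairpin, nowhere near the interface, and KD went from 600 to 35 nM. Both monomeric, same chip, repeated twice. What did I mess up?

Probably nothing. Helices are stiff, so tying their far ends can hold a distant motif in its binding arrangement. Apparent KD is roughly the intrinsic KD divided by the fraction in that arrangement, and even a helical, heat-stable parent can spend most of its time shifted or splayed. Seventeenfold is about 1.7 kcal/mol, which is quite plausible.

To confirm the disulfide is responsible, reduce and alkylate some of the variant, desalt, and rerun it beside identically treated parent. Affinity should fall back toward 600 nM. Helicity and Tm by CD can't settle the mechanism, since neither tells you whether the helices are correctly aligned.

The one mundane possibility is a partly inactive or overestimated parent stock, which would distort the on-rate but leave the off-rate alone. If your gain is all in the on-rate, check with a fresh, requantified parent prep, though preorganization can do that too. Otherwise, make this your lead and keep reductants out of its buffers. Measure binding for any future disulfide too, wherever it sits.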